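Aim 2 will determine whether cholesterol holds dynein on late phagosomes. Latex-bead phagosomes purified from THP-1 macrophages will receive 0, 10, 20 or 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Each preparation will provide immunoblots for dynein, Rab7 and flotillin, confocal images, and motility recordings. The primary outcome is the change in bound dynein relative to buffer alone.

Both candidate loading references are themselves extractable. About half the Rab7 and flotillin may leave while dynein stays and declusters, so their ratios would falsely double (target retention/reference retention = 1/0.5).

We will therefore match phagosome numbers by OD600 against bead standards and report each protein separately, within the linear range. Blinded circumference traces, at least 20 per condition, will give amount (mean) and patchiness (standard deviation). Reduced motility will not count as detachment, because transport can fail with motors retained. Since laboratories' findings conflict, we will verify retention at every dose.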